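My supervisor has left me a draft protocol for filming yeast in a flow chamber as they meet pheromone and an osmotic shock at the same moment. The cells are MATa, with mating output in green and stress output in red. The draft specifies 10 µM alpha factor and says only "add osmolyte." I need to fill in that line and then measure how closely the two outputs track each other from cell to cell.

I will write in 0.75 M KCl and check survival with both stimuli present. Sorbitol sounds gentler, but at 1 M alongside this pheromone dose it can kill around a third of cells within two hours, while KCl should spare well over nine in ten. Dead cells can turn red while making no green, which would fake a negative correlation. My strain could behave differently, so I will count cells stained by 0.01% methylene blue after combined treatment. I will correlate only survivors, identified independently of either reporter, and note the fraction dropped.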